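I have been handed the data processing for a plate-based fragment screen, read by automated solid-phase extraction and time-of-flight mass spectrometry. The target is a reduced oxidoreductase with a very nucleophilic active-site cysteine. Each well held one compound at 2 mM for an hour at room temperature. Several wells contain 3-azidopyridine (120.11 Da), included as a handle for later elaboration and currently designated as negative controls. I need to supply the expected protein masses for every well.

These spectra come from a reactive thiol spending an hour with millimolar heteroaryl azide, which can be enough to form a sulfenamide without copper or alkyne. So I cannot assume those wells are blanks. Nitrogen is lost, meaning I should enter 120.11 − 28.01 = +92.10 Da alongside the parent. I also need sulfur loss at −32.06 Da, which a search for mass gains would skip. The precedent is only one protein with an azidocoumarin, so I will request thiol-blocked wells to test both assignments and use vehicle wells as my baseline.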